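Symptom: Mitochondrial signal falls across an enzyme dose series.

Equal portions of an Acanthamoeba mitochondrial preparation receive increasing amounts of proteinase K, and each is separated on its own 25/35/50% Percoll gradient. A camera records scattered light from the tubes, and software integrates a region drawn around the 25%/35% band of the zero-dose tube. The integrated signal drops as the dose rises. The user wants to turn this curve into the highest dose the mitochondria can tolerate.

Such a curve can arise when mitochondria move out of the measured region. After mild digestion they can pass through 35% Percoll and stop on the 50% layer with both membranes intact. The likely cause is the loss of protein-tethered, low-density membranes from other organelles. A fixed region records this relocation as destruction, making a safe dose look harmful.

First, reanalyze the whole height of every tube and integrate the two interfaces separately. A gain at 35%/50% that accompanies the loss above suggests movement. Scattering cannot establish identity or integrity, so repeat the series with sampling.

1. Blend stock Percoll 1:1 with double-strength buffer for a 50% solution in 0.28 M sucrose. Using isotonic buffer for dilutions, build each gradient upward from 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.
2. Remove protease inhibitors by washing, divide the sample, and retain a zero-dose portion.
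3. Give each dose 10 minutes at room temperature. End digestion by chilling, adding PMSF to 0.5 mM, and diluting with two volumes of cold inhibitor-containing buffer.
4. Sediment at 12,000 g for 6 minutes, resuspend gently, and load.
5. Use a swinging-bucket rotor at about 42,000 g for one hour at 4 °C, then image the entire tube.
6. Take about 2 mL from each interface by side puncture. Wash each separately with 12 mL of isotonic buffer at 15,000 g for 10 minutes.
7. Blot for matrix, surface, intermembrane-space and contaminant markers.

Choose a dose that removes the surface marker while preserving the intermembrane-space marker, wherever the band lies. Support for the shift is narrow, and its mechanism remains an inference. Preparations carrying little foreign membrane may barely move, which comparison with the zero-dose tube will reveal.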